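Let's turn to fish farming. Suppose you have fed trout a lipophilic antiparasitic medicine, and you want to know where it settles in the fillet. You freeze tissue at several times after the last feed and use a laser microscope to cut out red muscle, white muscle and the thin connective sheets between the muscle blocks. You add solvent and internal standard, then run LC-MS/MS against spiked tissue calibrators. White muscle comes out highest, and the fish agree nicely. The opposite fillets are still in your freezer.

Before you explain that ranking, go and get those other fillets. Each number you have is the real concentration multiplied by the fraction your procedure recovered, and that fraction can differ between tissues enough to turn the order upside down. Why didn't your standard warn you? It wasn't there while the section sat under the microscope, and it never had to be pulled out of a muscle fiber. And the fish can all agree because they all share the same bias.

So first, cut red and white muscle by hand from the same fish at every sampling time. Trim them cleanly, homogenize them and assay them. This is the step that matters most.

Second, test the medicine's stability in both muscles under your bench conditions, and shorten any time spent warm.

Third, divide each laser-cut result by its matching homogenate result. The geometric mean across fish is called f, and each muscle gets its own, with a confidence interval.

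Fourth, since you have a time course, fit the two sample types jointly if you also have plasma levels. Use dC/dt = k × (R × Cplasma − C), where k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Homogenates report the tissue concentration C, and laser-cut samples report f × C.

Fifth, divide by f. Your red-to-white ratio gets multiplied by f(white) / f(red), and it inherits uncertainty from both.

What about connective sheets too thin to dissect by hand? Borrow the most similar tissue's factor, say that you assumed it, and see whether other reasonable values change your story.

Finally, plot both methods over time for each muscle, scaled and unscaled. If they still diverge systematically, one constant won't do. Tell your readers what you scaled, and remember that bulk muscle is an imperfect reference.

I can't tell you how large the effect will be in trout, because the evidence is slim. Your paired samples may show that no correction is needed. Without that check, you know where the medicine arrives, but you cannot yet say where there is most.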